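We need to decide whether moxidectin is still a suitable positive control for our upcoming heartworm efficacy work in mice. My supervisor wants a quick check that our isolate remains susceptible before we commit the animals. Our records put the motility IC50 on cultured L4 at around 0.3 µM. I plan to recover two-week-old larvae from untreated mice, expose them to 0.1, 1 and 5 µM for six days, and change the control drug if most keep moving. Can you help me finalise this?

Your rule would probably discard a useful control. Susceptible L4 from mice can keep moving at 5 µM, because their paralysis IC50 lies in the tens of micromolar. Your benchmark comes from larvae that remain active in culture while their development stalls, and these are much more easily immobilised.

1. Above all, raise the ceiling to 300–1,000 times the recorded IC50, as far as the drug dissolves. Test 0.3, 3, 10, 30, 60 and 100 µM.
2. Look for precipitation in complete medium first. Record nominal doses, and include vehicle at the highest solvent level.
3. Assay cultured larvae of the same age alongside. These are the proper comparison with your records.
4. Fit day-six percentage immotile to bottom + (top − bottom) × C/(IC50 + C), where C is concentration. Give only a lower bound if responses stay below 50%.
5. Judge the control by larval recovery from treated and untreated mice. Moxidectin can reduce recovery substantially despite a high paralysis IC50.

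A gap of about two logs between sources would not itself show resistance. That figure rests on limited evidence, so let your paired plates establish it for your isolate.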